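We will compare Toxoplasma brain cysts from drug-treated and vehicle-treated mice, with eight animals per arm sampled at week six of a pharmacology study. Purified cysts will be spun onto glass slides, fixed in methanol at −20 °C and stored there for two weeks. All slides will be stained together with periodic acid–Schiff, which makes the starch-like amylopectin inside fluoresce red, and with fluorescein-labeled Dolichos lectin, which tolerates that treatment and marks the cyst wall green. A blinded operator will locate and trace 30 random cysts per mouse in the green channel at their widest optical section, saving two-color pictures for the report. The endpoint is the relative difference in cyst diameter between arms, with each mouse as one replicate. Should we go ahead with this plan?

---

What actually gets measured is a green outline around a cyst that has been spun onto glass and fixed. Does that outline follow the wall? Dolichos lectin binds sugars in the cyst wall, and periodic acid oxidizes sugars, which would ordinarily make me pause. Here, though, the labeling is stated to tolerate the treatment, and staining all slides together gives both arms the same exposure.

Could the red stain shift the boundary? Schiff fluorescence is broad, and the dye can absorb some green light, so a drug that changed amylopectin might alter apparent brightness. That would matter for an intensity measurement. But the amylopectin lies inside the wall, and a somewhat brighter or dimmer ring has essentially the same diameter on an object tens of micrometers across. Because cysts are located in green, those with little amylopectin can still be found.

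The larger assumption is that size on the slide tracks size in the brain. Spinning flattens cysts and methanol shrinks them, so the absolute values may be off. Would the comparison be? If processing multiplies diameters by a similar factor in both arms, that factor cancels in the ratio. The drug would have to change deformation or recovery appreciably to break this, and nothing described suggests that it does. Both arms also share the two weeks of cold storage, and tracing the widest section avoids measuring an off-center slice.

Are thirty cysts enough, given how widely their sizes vary? Averaging thirty reduces the sampling error for each mouse to under a fifth of the cyst-to-cyst standard deviation. Treating mice as the replicates then gives an honest eight against eight, while blinding and random selection guard against favoring conspicuous cysts.

None of these concerns looks likely to distort the relative difference in diameter. I am confident that the design suits its endpoint, and I would go ahead with the plan as written.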